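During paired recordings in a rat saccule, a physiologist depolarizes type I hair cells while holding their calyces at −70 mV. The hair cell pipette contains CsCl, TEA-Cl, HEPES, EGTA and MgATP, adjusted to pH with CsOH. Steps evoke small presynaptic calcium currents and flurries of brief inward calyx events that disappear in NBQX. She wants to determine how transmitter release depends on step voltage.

The usual approach treats the evoked calyx current as transmission, and its weakness is that a stimulating pipette can sometimes excite the calyx directly. This happens when a K+-filled electrode loses its seal and ejects K+ during depolarization. Here the presynaptic solution is made with cesium and TEA and contains no potassium, so that artifact cannot occur. The ordinary analysis applies.

Each released vesicle opens glutamate receptors and contributes a mean charge q. If events add linearly, N vesicles give a total charge Q = Nq, so N = Q/q.

Subtract the prestimulus baseline, average repeats at each voltage, and subtract the corresponding average in NBQX. Integrate the difference over a fixed response window to obtain Q. Estimate q from isolated events at the same calyx holding potential. Then plot Q/q against the hair cell voltage, corrected for series resistance, alongside the calcium current.

Routine monitoring of access and leak is sufficient. Receptor saturation or desensitization may cause undercounting at the strongest steps, but she can read the curve as voltage-dependent glutamate release.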